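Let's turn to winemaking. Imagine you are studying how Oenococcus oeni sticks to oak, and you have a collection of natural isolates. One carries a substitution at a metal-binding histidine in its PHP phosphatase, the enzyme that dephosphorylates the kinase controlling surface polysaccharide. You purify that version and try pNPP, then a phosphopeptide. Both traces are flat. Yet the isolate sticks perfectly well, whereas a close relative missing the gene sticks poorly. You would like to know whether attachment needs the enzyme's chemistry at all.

Ask yourselves what this enzyme meets inside the cell. It meets a folded kinase, and you haven't tested that. A histidine variant can give two flat traces and still, given time, strip its partner about as thoroughly as the normal enzyme. We have little evidence on how widely that happens, so you measure it.

Put 5 µg of phosphorylated kinase with 5 µg of phosphatase in 50 µl. Give them pH 8, 1 mM manganese chloride, and two hours at 37°C, adjusting conditions until wild type works well. Include an EDTA tube and one with no phosphatase. Now blot, take phosphotyrosine over total kinase, and normalize to the no-phosphatase tube. Only an answer near one earns the word inactive.

Also change the catalytic arginine in motif III to alanine, your likeliest route to a dead enzyme, and test it identically. Then compare a verified mutant with wild type in the same deletion background, checking folding and abundance. If attachment stays poor, the chemistry probably matters. If attachment returns while the kinase stays hyperphosphorylated, you can start talking about a scaffold.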